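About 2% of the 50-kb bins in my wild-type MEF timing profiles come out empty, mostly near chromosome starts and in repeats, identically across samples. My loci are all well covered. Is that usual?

Yes, that's usual, and 2% is a modest amount. Mouse chromosomes are telocentric, and the standard assemblies begin the autosomes and X with about 3 Mb of unsequenced placeholder for the centromeric region. Those gaps alone amount to roughly 2% of the genome. Long repeats and segmental duplications also lose their reads when you filter for unique alignments. Finding the same empty bins in every sample is just what you'd expect from the reference and its mappability.

Since your loci are well covered, you can carry on with the analysis. Make one mask of the empty bins, add the ENCODE blacklist for your genome build, and apply it to every sample before normalization and smoothing. Store those bins as missing values, because a zero on a log2 early/late scale would be read as mid-S replication.

Avoid smoothing across the large gaps, and ignore any domain boundary called right at a gap's edge, where partly covered bins can give noisy ratios. A sentence in your methods giving the masking rule and the fraction of bins excluded is all the explanation it needs.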